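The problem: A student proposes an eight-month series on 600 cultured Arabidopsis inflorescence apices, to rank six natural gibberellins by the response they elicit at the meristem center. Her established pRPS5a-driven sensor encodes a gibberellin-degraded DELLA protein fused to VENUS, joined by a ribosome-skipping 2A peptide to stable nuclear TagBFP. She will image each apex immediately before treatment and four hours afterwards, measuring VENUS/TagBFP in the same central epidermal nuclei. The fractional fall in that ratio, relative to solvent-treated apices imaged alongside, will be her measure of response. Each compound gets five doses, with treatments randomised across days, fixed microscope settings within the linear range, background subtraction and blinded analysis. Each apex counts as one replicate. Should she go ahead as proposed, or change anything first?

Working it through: Eight months is a lot to commit, so I want to know whether this ratio could rank the compounds for the wrong reason. Could gibberellin change production of the sensor? Native DELLA genes are subject to feedback, but she uses a ribosomal protein promoter, which I have no reason to expect to respond strongly within four hours. Both colours come from one transcript, and the 2A peptide lets the DELLA fusion be destroyed without taking TagBFP with it. A fall should therefore chiefly reflect degradation.

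What about optics? Blue and yellow light attenuate differently in tissue, but she measures the outermost layer and compares the same nuclei with themselves. Bleaching, dissection stress and drift in culture also affect the solvent-treated apices imaged alongside. Incomplete ribosome skipping might compress the response somewhat, but it would do so for all six compounds, and the sensor is established.

I wonder next whether the compounds will reach the center equally. Probably they will not, and I know that some natural gibberellins are precursors needing conversion, while others differ in how readily they are inactivated. That would confound a ranking of receptor affinity. Her question, though, is what response each applied compound elicits at that location, and transport and metabolism are properly part of the answer.

Could everything hit the floor by four hours? DELLA degradation can be fast, so a single high dose might make all the active compounds look alike. She has five doses, which should separate them by the concentration needed even where their maximum effects coincide. Differences in starting signal are handled by the fractional change, and detector saturation and background are already dealt with.

That leaves replication. Six hundred apices over thirty compound and dose combinations, plus solvent controls, gives somewhere near eighteen per condition. She counts apices rather than nuclei, randomises across days and analyses blind, so neither false replication nor seasonal drift should manufacture an order.

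I am reasonably confident that the design measures what she wants to rank, even if close compounds end up tied. She should go ahead as proposed.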